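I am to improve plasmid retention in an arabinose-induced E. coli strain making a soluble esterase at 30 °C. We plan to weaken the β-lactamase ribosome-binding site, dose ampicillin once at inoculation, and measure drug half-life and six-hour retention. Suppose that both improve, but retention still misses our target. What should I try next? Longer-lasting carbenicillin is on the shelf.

My next move depends on why the first one helped, and that edit does two things. When a change has several consequences, the one being measured tends to collect the credit, and further effort goes into pushing something that may never have mattered.

Here I would be measuring drug survival, while the cells would also be making less enzyme. I could overrate selection and spend weeks on antibiotics with the marker's cost unexamined. In induced T7 cultures, lowering β-lactamase can improve retention just as much with no ampicillin present, probably through reduced burden, though that is unproven. For arabinose induction I have only a suspicion.

So I won't credit longer selection until I have an antibiotic-free control. I'll grow both constructs with and without ampicillin, each with and without arabinose, and sample at induction, every few hours and overnight. Retention will be selective colonies divided by plain-agar colonies, using a dose that kills the host but spares both carriers, perhaps 20 µg/mL. If the new construct's gain shrinks without drug, I have a reason to try carbenicillin. If it holds, I'll try trimming marker expression further and treat carbenicillin as a separate question, since a drug that lasts through production could still help.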